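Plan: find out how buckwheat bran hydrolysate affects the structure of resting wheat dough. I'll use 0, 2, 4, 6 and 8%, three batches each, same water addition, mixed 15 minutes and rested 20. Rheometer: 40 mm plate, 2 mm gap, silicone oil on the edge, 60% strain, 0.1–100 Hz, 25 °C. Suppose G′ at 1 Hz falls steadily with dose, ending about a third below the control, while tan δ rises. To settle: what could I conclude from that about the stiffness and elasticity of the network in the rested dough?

The structure you want to measure forms during mixing, relaxes during the rest, and then has to survive loading and oscillation. Loading disturbs it somewhat, but a further rest between the plates allows recovery, and the oil limits drying. The difficult step is the 60% strain. Wheat dough is typically linear only up to roughly 0.1 to 0.2%, so you would exceed that range several hundredfold, moving the plate rim about 1.2 mm each way across a 2 mm gap.

At that amplitude, starch contacts and weak associations are disrupted, gluten is stretched and rearranged, and the sample may slip or fracture at its edge. The stress is no longer sinusoidal, but the software still reports G′ and tan δ from its fundamental component. Strain alone can lower G′ severalfold and raise tan δ, which is large beside your one-third difference. Using the same strain throughout does not cancel this, because hydrolysate may change how readily the dough yields or slips. Doughs equally stiff at rest could give your trend, and by 1 Hz each sample has already endured the earlier part of the sweep.

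Fixed water addition also matters, since the hydrolysate may compete for water or dilute gluten. Even a valid measurement would therefore describe the whole formulation, without isolating a direct effect on gluten.

You could conclude only that the supplemented doughs give a lower apparent modulus and a more dissipative response under this large deformation. You could not conclude that the rested network is less stiff or less elastic. Run amplitude sweeps at 1 Hz across the doses, choose a strain within the linear range of all of them, probably about 0.05 to 0.1%, and repeat on fresh samples rested after loading. Treat the highest frequencies cautiously because of inertia. If G′ still falls and tan δ rises, the softer, less elastic reading is justified.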